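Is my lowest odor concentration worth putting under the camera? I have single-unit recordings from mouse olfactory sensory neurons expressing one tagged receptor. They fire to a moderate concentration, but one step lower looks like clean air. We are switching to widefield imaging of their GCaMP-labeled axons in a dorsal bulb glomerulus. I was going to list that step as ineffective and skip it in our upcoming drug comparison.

Calling it ineffective could put your threshold too high. The camera pools hundreds of axons or more per trial, which can outweigh optical noise and expose responses your units missed. With N independent axons, signal-to-noise improves by up to √N, although the actual gain in your preparation needs testing.

Keep that step, measure whole-glomerulus ΔF/F, and average repeats per mouse. Check that it exceeds the blank and grows with concentration. For the drug comparison, collect spike dose-response curves too, since altered presynaptic inhibition can shift terminal calcium without changing receptor sensitivity.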